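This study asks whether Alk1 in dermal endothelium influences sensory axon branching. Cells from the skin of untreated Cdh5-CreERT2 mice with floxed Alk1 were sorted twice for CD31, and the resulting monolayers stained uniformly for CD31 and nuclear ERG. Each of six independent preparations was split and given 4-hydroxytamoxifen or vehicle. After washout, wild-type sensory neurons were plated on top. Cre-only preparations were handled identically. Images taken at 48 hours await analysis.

Attribution. Effects of deletion will be assigned to endothelial cells. In intact skin, that assignment would require a more selective driver, because Cdh5-CreERT2 also acts in the VE-cadherin-positive perineurium, where Alk1 loss can affect nerve branching. Perineurial cells lack CD31, however, and these cultures were purified before recombination was induced. The added neurons carry no Cre. Endothelium is thus the only population that can lose the gene.

Measurement. We will verify Alk1 depletion in companion wells and record monolayer confluence and neuron survival. An analyst blinded to treatment will trace isolated neurons. The primary outcome will be branch points per neuron, with total neurite length as a secondary outcome.

Comparison. For each preparation, we will subtract the vehicle mean from the induced mean. These differences will be compared with the corresponding Cre-only differences by Welch's t-test, accounting for drug and recombinase effects. Preparations will serve as replicates.

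Reporting. We will present the estimate and its 95% confidence interval as the effect of endothelial Alk1 loss on branching in coculture.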